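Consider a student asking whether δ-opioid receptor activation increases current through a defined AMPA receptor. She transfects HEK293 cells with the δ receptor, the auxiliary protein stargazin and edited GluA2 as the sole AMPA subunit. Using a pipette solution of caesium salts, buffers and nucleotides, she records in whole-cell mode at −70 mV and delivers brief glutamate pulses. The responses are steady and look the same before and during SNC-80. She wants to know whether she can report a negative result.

Unchanged currents arise either because a drug does nothing or because the recording has already used up its effect. The latter is a risk in cells with calcium-permeable AMPA receptors, including CA1 pyramidal neurons. Dialysis strips away the polyamines that restrain these channels, enlarging currents even at −70 mV. Including 100 µM spermine preserves the block, which δ agonists and tianeptine appear to relieve independently of disinhibition. Findings vary among laboratories, so check this in neurons by alternating internals with and without spermine. Direct enhancement by µ agonists is especially uncertain and calls for slice recordings with and without GABA-A blockade.

In this example, however, every receptor contains edited GluA2. Such channels are barely sensitive to internal polyamines, so there is essentially no block for dialysis to remove. The student's solution is suitable.

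She should proceed normally, excluding cells with unstable series resistance, dividing each cell's mean peak during drug by its baseline mean, and comparing these ratios with vehicle controls. If they agree, and the δ receptor is functional, she can report no detectable enhancement of this receptor combination.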